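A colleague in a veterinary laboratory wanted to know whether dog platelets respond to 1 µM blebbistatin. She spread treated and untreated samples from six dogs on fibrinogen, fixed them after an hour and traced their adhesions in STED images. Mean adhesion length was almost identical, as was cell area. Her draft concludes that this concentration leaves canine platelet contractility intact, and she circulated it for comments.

Review: The conclusion does not follow from these measurements. Platelets can lose about half their traction and still build adhesions of ordinary length. Her microscope has the resolution, but she needs to ask how tightly the structures are filled.

She should draw profiles at right angles to phalloidin-stained bundles in STED images, subtract background, integrate, and divide by the full width at half maximum. She should also threshold myosin IIA clusters consistently and take their median intensity per cell. Weaker contraction should lower both values.

Separate coverslips should go to vinculin STORM. DBSCAN inside adhesions, initially with a 17 nm radius and a 15-point minimum, will give each nanocluster's area and its localisations per area. Enlarged, sparse clusters would indicate loosening. Length can stay as a control.

Each dog's two samples must share staining, imaging settings and blinking correction, and the statistics should pair them by dog. The expected pattern has little evidence behind it and needs validating in dogs, so she should include a 3 µM benchmark and measure traction on microposts before revising her claim.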